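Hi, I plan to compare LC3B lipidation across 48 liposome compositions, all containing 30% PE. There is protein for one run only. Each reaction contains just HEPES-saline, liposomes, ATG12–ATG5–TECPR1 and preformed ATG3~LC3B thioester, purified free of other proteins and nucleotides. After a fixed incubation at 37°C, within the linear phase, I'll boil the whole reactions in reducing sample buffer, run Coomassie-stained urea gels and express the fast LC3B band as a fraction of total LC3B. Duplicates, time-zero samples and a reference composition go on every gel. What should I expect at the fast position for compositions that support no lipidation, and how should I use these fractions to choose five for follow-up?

I need the fast band to mean LC3B attached to lipid, so I should check whether anything else in these tubes could run there. The adenylated intermediate can migrate quickly on urea gels, but making it takes ATG7 and ATP, and neither is present. Unprocessed LC3B can also run near the lipidated form, but mine is already joined to ATG3 through its exposed terminal glycine. Proteolytic clipping is unlikely with purified components, and any fragment already in the stock would show at time zero.

What happens to the unused thioester? Some will hydrolyze during incubation, and boiling in reducing buffer will release the rest. Both routes give unlipidated LC3B at the slow position, while the amide bond to PE survives. Since I load whole reactions, both forms are counted, however well they bind the liposomes. Transfer to PE during denaturation should be negligible with excess thiol present, and the time-zero samples include that step anyway. If some compositions contain PS, LC3B–PS could contribute to the fast band, but that is still lipidation.

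Could I miss real product? There is no ATG4 to remove it, and Coomassie avoids the unequal antibody recognition of the two forms. Any modest staining difference should be shared across compositions and preserve their order. Sampling within the linear phase keeps the best compositions from bunching at a plateau, and the reference on every gel handles variation between gels.

I therefore expect essentially no fast band from inactive compositions, just the time-zero background, and I see little risk of an artifact driving the ranking. I'll run the screen as planned, subtract the time-zero fraction, divide by the similarly corrected reference on that gel, and take the five highest duplicate means. Where candidates at the cutoff differ by less than the duplicate scatter, I'll treat them as tied and choose the more chemically distinct one.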